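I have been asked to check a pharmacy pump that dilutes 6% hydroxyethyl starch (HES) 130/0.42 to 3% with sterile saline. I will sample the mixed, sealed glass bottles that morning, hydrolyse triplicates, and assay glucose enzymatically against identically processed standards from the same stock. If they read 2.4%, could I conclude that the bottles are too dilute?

This estimates a whole from its recognisable part, which misleads when the mixture of forms shifts. Scabies readers likewise lose positives when mites arrive on the slide as fragments.

My enzyme sees only unsubstituted glucose. In pigs, substitution makes most of its rise before a 30-minute infusion ends, probably through selective cleavage and clearance, so total-glucose assays read about 15–30% higher from the first sample through four hours.

But these bottles have no amylase, no kidneys and no route out. Their polymer matches the standard, and the unseen fraction cancels. I can use the enzymatic result as it stands: consistent readings of 2.4% would mean that the bottles are a fifth under strength.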